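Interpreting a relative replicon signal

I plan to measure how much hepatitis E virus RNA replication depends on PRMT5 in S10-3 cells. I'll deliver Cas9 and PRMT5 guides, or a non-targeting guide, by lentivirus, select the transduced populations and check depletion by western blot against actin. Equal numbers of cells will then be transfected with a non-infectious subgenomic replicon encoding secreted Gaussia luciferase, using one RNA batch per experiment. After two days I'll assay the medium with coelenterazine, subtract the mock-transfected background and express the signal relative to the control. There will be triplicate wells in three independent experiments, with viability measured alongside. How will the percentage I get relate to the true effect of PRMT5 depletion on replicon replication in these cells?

You are assaying selected populations, which matters when considering whether Cas9 cuts elsewhere could explain the result. In a single clone, one accidental mutation can be present in every cell. In a pool, rare edits are diluted among many independently edited cells. To shift the signal appreciably, a guide would have to disrupt an unintended gene in a large fraction of cells, and that gene would also have to affect the replicon. This is unlikely with well-designed guides, and different guides have different off-target sites, so agreement between your PRMT5 guides would make it remote.

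The readout suits the question. Gaussia is made from the subgenomic RNA generated during replication, and its accumulation in the medium reflects replicon activity over the two days. Both populations undergo transduction, Cas9 expression and selection, and receive the same RNA batch at equal cell numbers. Your viability measurement will show whether fewer healthy cells contribute to a difference.

With clear depletion and comparable viability, the percentage should be a reasonable estimate of replication relative to the control, within experimental scatter. A reading of 50% means roughly half as much replicon activity, and 200% means roughly twice as much. Average the triplicates within each experiment, then report the mean and spread of the three independent ratios as the effect of the degree of depletion seen on your blot.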